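What else did your mutant lose?

Legionella deprived of IcmS, a helper for exporting certain proteins, also breaks down part of the exporter itself on reaching stationary phase. Harvest then, and even proteins that need no helper seem to depend on it.

A protein deprived of a large internal stretch can lose an activity housed in the intact stretch beside it, possibly through misfolding. The map then points to the wrong place. Each time, collateral damage is read as a need for whatever was removed.

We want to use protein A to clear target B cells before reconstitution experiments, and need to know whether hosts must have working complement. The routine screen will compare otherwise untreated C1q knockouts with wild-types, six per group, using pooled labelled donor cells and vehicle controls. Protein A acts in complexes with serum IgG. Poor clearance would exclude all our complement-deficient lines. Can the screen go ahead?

It lets one mutant speak for a whole function, so any secondary defect will count against that function. Host antibody is our exporter or adjoining stretch: necessary, and merely assumed intact. C1q knockouts may have less suitable IgG, and we could discard usable lines for a shortfall that an injection corrects. Compare the genotypes on a common IgG supply first.

1. Pre-bleed for total IgG and subclasses. Equal totals can conceal very unequal activity.
2. Add groups of both genotypes, including vehicle controls, given 1 mg of one polyclonal human IgG batch intraperitoneally. Avoid monoclonals, which can make challenge fatal.
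3. Transfer cells 24 hours later, challenge after another four hours, and harvest at 72 hours.
4. Calculate clearance against matching vehicle controls, and suspect a need for C1q only if supplemented knockouts still lag.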